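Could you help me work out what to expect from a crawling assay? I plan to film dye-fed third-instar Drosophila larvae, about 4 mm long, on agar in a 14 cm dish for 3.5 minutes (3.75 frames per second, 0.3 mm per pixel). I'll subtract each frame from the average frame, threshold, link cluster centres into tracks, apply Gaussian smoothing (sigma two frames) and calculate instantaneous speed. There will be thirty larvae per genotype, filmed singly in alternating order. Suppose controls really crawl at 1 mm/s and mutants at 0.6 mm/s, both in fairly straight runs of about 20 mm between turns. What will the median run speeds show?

Your larvae will advance about 0.27 mm per frame for controls and 0.16 mm for mutants, or roughly 0.9 and 0.5 pixels. With steps that small, positional jitter could inflate speed, particularly in mutants. However, each larva is about 13 pixels long and covers a few dozen pixels, so its centre should be located to a fraction of a pixel. Smoothing then reduces the remaining step noise to roughly a few hundredths of a millimetre per second, far below your 0.4 mm/s difference.

The opposite concern is that smoothing removes real movement. A sigma of two frames is 0.53 seconds, corresponding to about 0.5 mm of travel in controls and 0.3 mm in mutants. Runs last about 20 and 33 seconds, and Gaussian smoothing preserves steady, straight motion. It will soften peristaltic surges and round corners for about a second on either side of a turn, but that affects only around a tenth of each run or less. Runs would need to be just a few millimetres long for this to shift the medians substantially.

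You might also wonder whether a slow larva gets absorbed into the average frame. It covers a given spot for roughly four to seven seconds out of 210, leaving a ghost of only 2–3% of its contrast per pass. Your threshold should reject that easily. A larva would have to sit still for a large part of the recording to disappear.

You should therefore see median run speeds close to 1 mm/s for controls and 0.6 mm/s for mutants, probably within a few percent, with mutants clearly about 40% slower. The tracking and smoothing are well matched to this movement, and you can use them as planned.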